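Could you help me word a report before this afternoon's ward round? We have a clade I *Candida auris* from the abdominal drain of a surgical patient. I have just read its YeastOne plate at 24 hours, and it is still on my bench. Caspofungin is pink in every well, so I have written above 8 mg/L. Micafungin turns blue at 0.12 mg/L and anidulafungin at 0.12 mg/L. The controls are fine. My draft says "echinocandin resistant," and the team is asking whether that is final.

Put the plate over a magnifying mirror now and reread caspofungin by the amount of growth. Find the lowest concentration where the deposit is about half that in the drug-free control, however pink the liquid is. Record that MIC and the endpoint used. Your off-scale value stands only if no well shows such a reduction.

Wild-type clade I isolates sometimes stay metabolically active enough to change the dye throughout this row even though they are inhibited. Color therefore cannot tell you whether yours is a mutant.

Next, keep your micafungin and anidulafungin color readings, since rereading those by growth can hide resistance. A value above 0.25 mg/L for either would call for *FKS1* sequencing or confirmatory testing. Both of yours are below that screening level, which favors wild type, so remove "echinocandin resistant" from the draft.

Finally, have a colleague reread the row blind. This endpoint is subjective, off-label and untested against patient outcomes. Unless you have validated it locally, mark caspofungin as provisional and confirm by reference microdilution.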